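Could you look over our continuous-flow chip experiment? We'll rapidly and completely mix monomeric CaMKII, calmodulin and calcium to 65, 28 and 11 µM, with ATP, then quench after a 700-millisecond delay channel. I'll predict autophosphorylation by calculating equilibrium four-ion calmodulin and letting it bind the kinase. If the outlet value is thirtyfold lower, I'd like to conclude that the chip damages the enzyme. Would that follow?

It would not. With scarce calcium and subsecond timing, your calculation can exceed lobe-resolved kinetics about a hundredfold, so model choice alone might cover that shortfall. Simulate nine calmodulin states, with zero to two ions per lobe, each free or kinase-bound, using mass action and conserving calcium. Give paired subunits a rate near 1 per second when fully loaded, and 10 to 20 times less with one full lobe. Check the 700-millisecond prediction against the same reaction measured off the chip, and judge the chip against that benchmark.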